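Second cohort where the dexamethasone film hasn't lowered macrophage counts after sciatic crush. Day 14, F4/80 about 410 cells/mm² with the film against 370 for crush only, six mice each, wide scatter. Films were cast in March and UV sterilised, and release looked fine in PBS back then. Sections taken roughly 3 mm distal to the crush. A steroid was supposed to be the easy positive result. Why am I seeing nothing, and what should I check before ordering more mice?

My best bet is that the film runs out early, so day 14 misses any effect. At 3 mm distal, I may also be beyond its reach, in tissue where Wallerian degeneration strongly recruits macrophages. That would call for sampling at days 3 and 7, both under the film and distally.

Next, the films may have changed through UV exposure or storage. I'll compare drug content and release by HPLC in March films and fresh ones, with and without UV, since absorbance alone can miss degradation. If either matters, I'll cast aseptically and store them dry, cold and dark. Any explanted films can be assayed for remaining drug.

Counts could also be the wrong readout, because dexamethasone can suppress activation without reducing F4/80 numbers. I'll recut existing blocks at film level and score F4/80 area, CD206 and iNOS blind. I'll also count cells per whole cross-section, since less oedema raises density.

With six per group and wide scatter, 410 versus 370 doesn't exclude a modest effect. I'll order mice only once the films pass, sizing groups from my observed SD, anchoring the films, and adding blank film and systemic dexamethasone (about 1 mg/kg daily) arms. The material itself may attract macrophages and mask a steroid effect, so I'll compare the blank with crush only, then judge the drug film against the blank. If only systemic dosing works, delivery is the problem.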